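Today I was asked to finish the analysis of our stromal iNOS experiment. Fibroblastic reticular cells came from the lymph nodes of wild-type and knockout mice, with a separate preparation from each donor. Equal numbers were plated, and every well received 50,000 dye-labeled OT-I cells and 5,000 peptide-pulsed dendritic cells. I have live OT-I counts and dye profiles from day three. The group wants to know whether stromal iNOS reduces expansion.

Could recruitment distort these counts? It can in irradiated iNOS-deficient hosts, whose inflamed nodes may fail to trap lymphocytes and so begin with fewer precursors. Here, though, every well started with the same number of pipetted T cells, so recruitment plays no part. I will average replicate wells per donor, compare log counts between genotypes, and report the fold difference with its confidence interval. More cells and greater dye dilution on knockout stroma would indicate suppression by iNOS in culture, though the effect could be smaller in an animal.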